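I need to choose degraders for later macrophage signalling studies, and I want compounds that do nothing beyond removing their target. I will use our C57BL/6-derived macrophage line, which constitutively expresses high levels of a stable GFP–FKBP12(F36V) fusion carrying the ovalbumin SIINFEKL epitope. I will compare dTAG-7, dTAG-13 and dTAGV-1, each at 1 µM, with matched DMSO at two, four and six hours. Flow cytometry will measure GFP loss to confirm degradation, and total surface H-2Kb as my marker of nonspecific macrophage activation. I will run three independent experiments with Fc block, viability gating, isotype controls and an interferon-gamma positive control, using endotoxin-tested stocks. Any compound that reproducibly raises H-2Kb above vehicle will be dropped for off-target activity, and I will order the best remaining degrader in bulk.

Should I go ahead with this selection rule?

The protein I am degrading carries SIINFEKL, and SIINFEKL binds H-2Kb very well. All three compounds send the fusion to the proteasome, which supplies peptides for class I loading. Because the fusion is abundant and normally stable, I will be turning a large, slowly consumed store into a burst of peptide. If peptide supply limits how much H-2Kb leaves the endoplasmic reticulum, or how long it survives at the surface, total surface H-2Kb could rise within hours with no activation at all.

So my activation marker may sit downstream of the very thing I want the compounds to do. The fastest, most complete degrader could give the largest rise and be dropped, leaving me to order a weaker one in bulk. I am confident about the route, but less sure of the size of the effect, since SIINFEKL complexes might remain a small share of total H-2Kb. Even a small rise would trigger my rule, though, provided it was reproducible.

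Do my controls help? Endotoxin testing makes contamination an unlikely explanation, matched DMSO covers the solvent, and Fc block, isotypes and viability gating deal with most staining artefacts. Interferon gamma shows whether the marker can respond. None of these separates peptide supply from off-target activity, and three repeats would simply reproduce the confusion. Staining for the SIINFEKL complex itself would show that presentation occurs, but would not exclude activation happening alongside it. Inhibiting the proteasome would disturb class I loading generally.

What separates the explanations is taking away the target. In cells without the fusion, the compounds can still engage their ligases and any unintended proteins, but cannot release SIINFEKL. A rise that persists there points to off-target activity, while one confined to the fusion line most likely follows from the intended degradation.

I won't use the rule as written. I will run the same doses and times in the parental line lacking the fusion, and drop compounds only if they raise H-2Kb there. Among those that pass, I will choose by speed and depth of GFP loss in the fusion line, and hold the bulk order until then.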